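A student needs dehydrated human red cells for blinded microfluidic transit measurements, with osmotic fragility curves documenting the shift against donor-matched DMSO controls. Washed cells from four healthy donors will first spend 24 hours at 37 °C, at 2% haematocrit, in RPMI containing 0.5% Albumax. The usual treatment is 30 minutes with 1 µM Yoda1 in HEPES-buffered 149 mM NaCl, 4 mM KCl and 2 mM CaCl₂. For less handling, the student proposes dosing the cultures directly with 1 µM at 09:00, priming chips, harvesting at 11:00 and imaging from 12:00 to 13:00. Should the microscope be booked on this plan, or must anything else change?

At 09:00 a Yoda1 molecule leaves its DMSO stock and enters medium containing 5 grams per litre of Albumax, which is roughly 75 µM lipid-rich albumin. Yoda1 is very hydrophobic, and at 1 µM it is heavily outnumbered by a protein that carries hydrophobic compounds. Much of it is likely to be bound before it reaches a red cell membrane. The usual saline has no such competitor, so the same nominal dose could produce far less Piezo1 opening in the culture. Two hours would not reliably compensate, because waiting does not raise the free concentration, and the cell's calcium pump can keep clearing a small influx.

For the cell to shrink, calcium must rise enough to open the Gardos channel, letting potassium, chloride and water leave. RPMI has about 5 mM potassium, so the outward gradient is intact. Its calcium is only about 0.4 mM, against the usual 2 mM. That would probably suffice with strong Piezo1 activation, but it further reduces an influx already weakened by albumin. The preceding day in culture is less worrying, since cells at 2% haematocrit have ample glucose and should retain their potassium.

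After harvest, the cell waits one to two hours for its run through the chip. Removing Yoda1 lets the channels close, but lost potassium is pumped back slowly, so a properly dehydrated cell should stay dehydrated over that interval. The larger risk is that it never shrank. Blinding and matched DMSO controls would not prevent that, and the fragility curves would only document it after the cells and microscope session had been spent. Finding an effective dose in Albumax would take more handling than the shortcut saves.

Book the microscope for 12:00, but change the treatment. Prime the chips first, wash the cells out of the culture medium at about 10:00, and give 1 µM Yoda1 or DMSO in the usual HEPES saline with 2 mM calcium from 10:30 until the 11:00 harvest.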